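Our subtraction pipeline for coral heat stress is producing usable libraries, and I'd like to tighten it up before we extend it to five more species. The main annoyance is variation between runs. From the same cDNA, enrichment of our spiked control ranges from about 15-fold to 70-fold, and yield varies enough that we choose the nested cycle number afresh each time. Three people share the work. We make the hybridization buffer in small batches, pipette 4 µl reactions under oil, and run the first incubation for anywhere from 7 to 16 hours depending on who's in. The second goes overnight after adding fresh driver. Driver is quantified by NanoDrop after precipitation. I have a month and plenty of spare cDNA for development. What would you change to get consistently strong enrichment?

I would fix the first hybridization at 8 hours and standardize the driver, since time and concentration together determine how far subtraction goes.

1. Program the cycler and arrange handovers so that everyone uses 8 hours, then 16 for the second hybridization. If only overnight is practical, test that and fix it instead.
2. Make one large driver batch per species, column purify it and quantify by Qubit. NanoDrop also counts leftover nucleotides and RNA.
3. Aliquot one batch of hybridization buffer. Warm and mix it before use, because PEG and salt strongly affect annealing rate.
4. Use master mixes and a positive displacement pipette, and scale to 10 µl at the same concentrations, still under oil.
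5. Choose PCR cycles by a fixed qPCR rule that stops before plateau, since overcycling erodes enrichment.

Spend week one measuring the spike in replicate PCRs from one hybridization, as your whole spread is only about two cycles. In weeks two and three, compare 8 against 16 hours and 30-fold against 60-fold driver excess in triplicate, from one ligation. More driver should cut background but can cost you modestly induced genes.

Also try first steps of 8, 16 and 45 hours at 5% PEG, with and without raising it to 15% on combining (add a quarter volume of 55% stock). Longer incubation improves subtraction but depletes the single strands that form amplifiable hybrids, so without extra PEG to restart annealing you may get no library. The best time for coral is uncertain, so pick the strongest enrichment that amplifies reliably. Finish with all three people running the winner, aiming for agreement within twofold.

For each new species, check RsaI digestion, ligation and symbiont content, since bleaching can make algal transcripts look differentially expressed.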